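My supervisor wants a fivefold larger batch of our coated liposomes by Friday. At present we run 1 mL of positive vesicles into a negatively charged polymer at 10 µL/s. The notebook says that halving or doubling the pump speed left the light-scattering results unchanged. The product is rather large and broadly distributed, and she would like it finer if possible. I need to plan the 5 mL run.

I am tempted to keep the pump setting, but volume divided by rate gives 500 seconds of feeding. All that time, vesicles already made negative by polymer could be binding incoming positive ones. That is the likely route to aggregates, and the notebook does not exclude it. Its shortest feed took 50 seconds, so perhaps every setting was too slow.

Before scaling, then, I need replicate 1 mL batches at 10 µL/s, at 250 µL/s and as a single shot, always into vigorously stirred excess polymer. I will rank them by size and polydispersity against uncoated vesicles, since zeta potential hardly tracks rate. I can disregard speed only if the shot also changes nothing.

If four seconds wins, I will aim to preserve that time, which means 1.25 mL/s for 5 mL, provided mixing keeps up. This extrapolates from thin bench evidence, so the large batch needs its own sizing and micrographs.

For leftover aggregation, I will try weaker and stronger polymer solutions, because either a shortage or a surplus can hurt.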